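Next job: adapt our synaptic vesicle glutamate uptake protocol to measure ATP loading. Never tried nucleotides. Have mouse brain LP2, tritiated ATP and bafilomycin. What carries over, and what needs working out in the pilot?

Keep your buffer with about 4 mM chloride, temperature, filtration and cold washes, since both transporters use membrane potential. Replace any MgSO4 with magnesium acetate, as sulfate can inhibit VNUT. The difference is that ATP is now both fuel and substrate, and the signal will be much smaller.

1. Establish signal with 1 mM MgATP, 2 µCi tracer and 50 to 100 µg LP2, sampling at 0, 1, 2, 5 and 10 minutes with and without 100 nM bafilomycin.
2. Measure binding with ice-cold and membrane-free blanks.
3. Test 10 µM carboxyatractyloside for mitochondrial uptake, remembering that atractylosides can also inhibit VNUT.
4. Check ATP breakdown by TLC, and shorten incubations or add creatine phosphate and creatine kinase if needed. Avoid phosphoenolpyruvate, which may inhibit uptake.

Run glutamate alongside as your positive control. If only glutamate works, purify the vesicles further to cut background. If you change the ATP concentration, titrate chloride in case its optimum shifts.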